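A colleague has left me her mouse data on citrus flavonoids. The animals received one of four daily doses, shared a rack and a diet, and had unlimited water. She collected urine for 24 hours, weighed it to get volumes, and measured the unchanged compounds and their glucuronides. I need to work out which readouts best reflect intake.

These are full-day samples from uniformly kept animals, so little correctable dilution may remain. Multiplying by volume imports collection error and could hurt most analytes. In rats, limited evidence suggests that even polar metabolites gain merely hundredths in R², or lose, so I cannot assume dilution explains my glucuronides' scatter. Mice need their own check. I will fit concentration and concentration times volume against dose in the same animals, then bootstrap within dose groups for an interval on the R² difference. Each analyte stays as concentration unless amount clearly wins.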